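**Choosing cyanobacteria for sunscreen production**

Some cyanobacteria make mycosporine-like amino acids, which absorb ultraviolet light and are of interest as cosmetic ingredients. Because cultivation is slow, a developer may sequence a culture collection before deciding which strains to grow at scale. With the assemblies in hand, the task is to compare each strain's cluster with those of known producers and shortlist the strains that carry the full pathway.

Gene inventories come from software that must settle competing predictions. Under its default settings, Prokka settles an overlap between an RNA and a coding sequence by removing the latter, even for a marginal tRNA on the opposite strand. antiSMASH accepts that inventory without refilling it, so a strain with a complete pathway could be rejected as lacking an enzyme. Base the shortlist on raw assemblies instead. Submit each nucleotide FASTA, including those of the known producers, to antiSMASH with `--genefinding-tool prodigal`, and judge completeness from the genes it calls itself.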